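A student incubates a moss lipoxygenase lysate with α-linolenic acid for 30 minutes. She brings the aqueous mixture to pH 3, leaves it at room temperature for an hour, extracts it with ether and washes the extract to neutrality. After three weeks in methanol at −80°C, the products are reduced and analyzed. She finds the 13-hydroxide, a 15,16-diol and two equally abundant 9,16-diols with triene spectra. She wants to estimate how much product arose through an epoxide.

An allylic epoxide is counted through the products of whatever opens it, so water gives diols and methanol gives methoxy adducts.

**1. When does counting only diols miss some epoxide?**

It does so when epoxide survives extraction. Unlike leukotriene A4, the 15,16-epoxytriene from α-linolenic acid apparently can outlast a half-hour neutral incubation and ether extraction. Storage in methanol then slowly turns it into a 1:1 pair of 9-methoxy-16-hydroxy artifacts.

**2. Does that apply to her sample?**

No, because her mixture stood for an hour in water at pH 3 before extraction. Aqueous acid rapidly hydrolyzes such epoxides, so the ring had opened before any methanol was added. Methanol is suitable for storing the remaining hydroxy and hydroperoxy acids.

**3. How should she make the estimate?**

She should confirm the diols by GC/MS, quantify them against a standard and add them up as usual, with no adduct correction. Double dioxygenation can also give 9,16-diols after reduction, so she should state that her estimate assumes they came from hydrolysis.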